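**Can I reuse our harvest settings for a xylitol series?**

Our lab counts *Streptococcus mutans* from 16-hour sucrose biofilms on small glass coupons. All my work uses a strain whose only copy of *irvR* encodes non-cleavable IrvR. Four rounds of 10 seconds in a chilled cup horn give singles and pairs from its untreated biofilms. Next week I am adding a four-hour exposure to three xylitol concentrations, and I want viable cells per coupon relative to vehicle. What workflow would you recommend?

**Best answer**

The usual approach is to apply the settings that work on controls to everything, and its weakness is that treatment can change how readily a biofilm comes apart. In wild-type *S. mutans*, a few hours of xylitol or caffeine induces GbpC, a lectin that appears to attach cells more firmly to the surrounding glucan. Large fragments then survive sonication and would be counted as single colonies, overstating the kill. With such a strain, you find the shortest routine that disperses the most stubborn treated group and give it to all samples.

You are using non-cleavable IrvR, though. The xylitol response depends on cleavage of that repressor to release *irvA* expression, so the route to toughening is blocked in your strain. Go ahead with your four rounds.

1. Grow coupons from at least three independent cultures, and include vehicle and all three concentrations in each set.
2. At the end of exposure, rinse the coupons identically to remove xylitol and loose cells.
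3. Transfer them into equal volumes of chilled buffered saline and sonicate as you normally do. Your ordinary wet-mount check is enough.
4. Promptly prepare tenfold dilutions, plate several in duplicate, and incubate all groups together.
5. Choose plates in the countable range. Multiply the colony number by the dilution factor and by the ratio of total suspension volume to plated volume to obtain CFU per coupon.
6. For each culture and dose, calculate log10(vehicle CFU ÷ treated CFU). Plot the individual values with their mean and confidence interval.

Interpret a drop in the ordinary way, as fewer culturable cells remaining on the coupon. If you want to distinguish a net loss from slower growth, also harvest a set just before adding xylitol. State the genotype when you report the result, since a wild-type strain may respond differently.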